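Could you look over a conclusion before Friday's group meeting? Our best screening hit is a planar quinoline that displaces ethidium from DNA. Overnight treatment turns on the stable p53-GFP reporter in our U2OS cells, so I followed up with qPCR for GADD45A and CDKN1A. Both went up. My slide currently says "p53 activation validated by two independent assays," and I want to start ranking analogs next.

That slide could credit p53 for transcription it never drove. Intercalators that loosen nucleosomes can raise both readouts without p53, so their agreement cannot validate the mechanism.

Repeat both in matched wild-type and p53-knockout cells. Include bleomycin, which breaks DNA without evicting histones and should activate the reporter only in wild-type cells. If knockout abolishes your hit's response, it is p53-dependent. Induction that remains shows a p53-independent component. Labs report mixed findings on this, so test your own line, and label the slide "p53 dependence untested" for now.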